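Read the blank lane hastily and you'd say that two membrane proteins never associate between cells. You mixed cells making one with cells making the other, and they didn't precipitate together. But the first protein may need a copy of its partner in its own membrane before it can catch one next door.

Or take a mutant of the gene activator EWS/FLI. On an isolated DNA repeat it looks almost dead, while on the natural promoter containing that repeat it works well, possibly assisted by neighbouring factors. In both cases the supposed participants are all there, but their usual company is missing.

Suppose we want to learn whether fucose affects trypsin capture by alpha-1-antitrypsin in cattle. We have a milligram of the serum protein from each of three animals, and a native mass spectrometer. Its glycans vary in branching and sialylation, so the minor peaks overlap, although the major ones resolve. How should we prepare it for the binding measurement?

You'll be tempted to tidy the spectrum by stripping the outer sugars. That again puts a minimal system in place of the real one, and any help from the surroundings goes uncounted. Fucose would be the isolated repeat, and the sialylated tips the missing company. In the human M1V variant, core fucose favours elastase complexes, probably by repositioning those tips. After neuraminidase the fucose is still there and the advantage is gone. In cattle we can only suspect this, but we would risk rejecting a real effect.

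So regard any simplifying digestion as a change to function until you've tested it on your protein. Split each animal's sample, leave half untreated, and desialylate the rest completely. Add the same substoichiometric trypsin dose. For peaks 146 Da apart, divide the fucosylated form's complex-to-free ratio by the non-fucosylated form's. If that quotient exceeds one before digestion and falls to one afterwards, take your answer from the untreated protein.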